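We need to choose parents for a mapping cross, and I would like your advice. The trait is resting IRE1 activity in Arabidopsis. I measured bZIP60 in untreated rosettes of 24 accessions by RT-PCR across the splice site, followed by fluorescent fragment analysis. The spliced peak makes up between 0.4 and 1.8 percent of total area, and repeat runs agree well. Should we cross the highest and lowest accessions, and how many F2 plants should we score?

Hold off on the cross until you know the trait exists. Unspliced bZIP60 can give a reproducible spliced-size PCR product, probably because of its double hairpin. Your ranking could reflect that artifact plus unequal saturation of the unspliced peak.

1. Rerun the candidates beside replicate genomic DNA reactions, approximately matching unspliced input and keeping primers, enzyme, cycling and capillary run the same. Genomic DNA has no spliced molecules, so its peak is your background.
2. Test a dilution series. If the unspliced peak cannot be made linear while the small one is detectable, abandon percentages. Process about 1 to 1,000 copies of in vitro transcribed spliced RNA like the samples, and fit the linear range.
3. Calculate copies per microgram as N × D / m − B, using interpolated copies N, cDNA dilution factor D, micrograms of RNA m, and genomic background B in matching units.
4. Require a signal three standard deviations above mean background. An IRE1 double mutant should correct to about zero, and DTT-treated plants should be plainly positive.

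Choose parents and population size from the corrected differences. If no accession passes, this assay gives you no resting trait to map.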